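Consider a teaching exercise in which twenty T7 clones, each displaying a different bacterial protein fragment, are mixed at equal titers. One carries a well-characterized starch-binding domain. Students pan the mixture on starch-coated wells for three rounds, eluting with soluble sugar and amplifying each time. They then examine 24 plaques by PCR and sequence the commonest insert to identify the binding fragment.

Three rounds are sufficient here. Much longer selections become necessary when a binder starts extremely rare, because gains of perhaps 10- to 15-fold per round cannot quickly lift it into a small plaque sample. This binder starts at one in twenty. Even at tenfold per round, its odds rise from 1:19 to about 50:1 after three rounds, so it should account for most of the 24 plaques. Students should follow the exercise as written, sequence the recurring insert, and confirm starch binding with the purified protein.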